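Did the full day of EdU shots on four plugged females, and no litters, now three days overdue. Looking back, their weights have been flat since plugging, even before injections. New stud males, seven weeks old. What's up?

They most likely never got pregnant, and the young studs are the likeliest reason. Flat weights before the injections point away from EdU, provided you injected after about E10, when gain becomes obvious.

1. Seven-week-old males can plug before they are reliably fertile. Use proven studs, or wait until these are 10 to 12 weeks old, house them singly, and test each with a spare female.
2. The pregnancies may have failed very early. Even good matings don't all take, and stress or an unfamiliar male can block implantation. Use females aged 8 to 16 weeks and leave them quiet after plugging.
3. EdU could have caused resorption if you injected before weight gain would show. If confirmed pregnancies also fail, reduce the dose or number of shots, or switch to BrdU.

The quickest check is to euthanize one or two females and examine the uterus. Implantation scars or resorption sites mean pregnancies were lost, while smooth horns mean they probably never implanted. Have the vet see any female that is hunched, straining or bleeding today.

Next time, weigh at the plug and again before dosing, and inject only females that have gained about 2 g or more by E10 to E12. Set up about twice as many matings as you need litters, and use fresh females.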